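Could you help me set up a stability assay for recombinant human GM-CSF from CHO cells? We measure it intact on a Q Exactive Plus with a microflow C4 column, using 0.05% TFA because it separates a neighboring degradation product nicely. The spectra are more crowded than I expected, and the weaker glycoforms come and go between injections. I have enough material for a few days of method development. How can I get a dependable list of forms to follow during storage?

The usual response is to raise in-source CID and use less TFA, but both can leave the likely problem in place. TFA adducts split each glycoform among several peaks, and on Exactive-type instruments they can withstand the full 100 V. Halving the acid may improve signal without reducing the adducted share. The most useful change is likely to be activation in the collision cell.

1. Run your present method in triplicate and pick a strong, a medium and a weak glycoform. For each, sum the three strongest isotope peaks across the three strongest charge states.
2. Do the same for satellites at m/z offsets of n × 113.993/z, with n from 1 to 3 and z the charge. Record unadducted intensity and the adducted-to-unadducted ratio.
3. Repeat with All Ion Fragmentation (AIF) at the lowest energy your software permits, which on an Exactive Plus is 10 eV. Expect most adducts to disappear and signal to rise severalfold. This may suffice if you need TFA for separation.
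4. If you have resolution to spare, keep AIF on and substitute 0.05% difluoroacetic acid (DFA) for all the TFA. A blend still gives TFA adducts. Expect earlier elution, and check that your degradation product remains resolved. Going to 0.1% DFA can recover separation at the cost of weak glycoforms.
5. Reselect charge states for every condition, as DFA raises them by about one. Measure DFA satellites at n × 96.002/z.
6. Adopt the condition giving the most glycoforms with clean, non-overlapping isotope patterns above a fixed threshold, such as 10,000, in all three runs.
7. Compare AIF on and off for increased sialic acid loss (291.095 Da), which could masquerade as storage damage. An unchanged charge distribution is only indirect reassurance.

These expectations have a narrow basis, and in-source CID succeeds on some setups, so give it a paired on/off test on yours. Treat the final glycan compositions as proposals.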